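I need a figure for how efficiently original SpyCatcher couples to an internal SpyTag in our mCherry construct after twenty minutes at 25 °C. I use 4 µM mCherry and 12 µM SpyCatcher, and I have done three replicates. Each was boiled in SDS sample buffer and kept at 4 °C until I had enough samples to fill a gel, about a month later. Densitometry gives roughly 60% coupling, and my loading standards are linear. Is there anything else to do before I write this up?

Redo the twenty-minute reaction and run the gel as soon as the samples are denatured. Until then, describe 60% as an upper bound.

Your tubes spent a month holding uncoupled mCherry alongside surplus SpyCatcher. The pair can apparently go on reacting after being boiled in SDS, perhaps because part of the SpyCatcher folds again. Since the bond is irreversible, this can only push the number up, and heating again will not help. Linear standards show that you measured the bands properly, but say nothing about when the conjugate appeared.

The true value could be as low as about half of yours. Support for that estimate is slight, and nobody has established how it varies with time or temperature, so do not simply halve your result.

1. Have the gel in its tank before the incubation ends, and time your replicates to finish together.
2. At twenty minutes, add SDS buffer and heat for five minutes at 95 °C.
3. Load and run straight away, including the same amount of unreacted mCherry in a reference lane.
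4. Measure the unshifted mCherry in the reaction lane, U, and in the reference lane, U0. Report 1 − U/U0 with its replicate spread.

Should you need to bank samples later, try a large excess of free SpyTag peptide before denaturation to use up the SpyCatcher, followed by freezing at −80 °C. This is reasoned rather than proven, so check it yourself.

1. Run part of an incomplete reaction fresh, and run the remainder after your longest planned storage, with the same thawing and warming.
2. Boil the two proteins in separate tubes, mix them at working concentrations, and examine that mixture before and after identical storage. This reveals coupling that occurs after denaturation.
3. Bank samples only if the fresh and stored values match within replicate scatter and the separately boiled proteins form negligible conjugate.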